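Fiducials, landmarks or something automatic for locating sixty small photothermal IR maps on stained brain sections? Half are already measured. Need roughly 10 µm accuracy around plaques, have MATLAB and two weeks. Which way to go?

I'd use manual landmarks, with the instrument's visible image as a bridge between each map and the stain. Fiducials can't retrospectively locate the thirty finished maps, and automation could eat your fortnight. At 10 to 15 minutes per map, clicking takes about two days.

1. Gather the visible images and stage coordinates. For the remaining maps, and any measured sections still unstained, save an overview and a high magnification image extending beyond each map. Check the offset between camera and IR map on a small, sharp feature.

2. Scan the stained sections at 0.5 µm per pixel or finer. Use the measured section itself, since plaques change too much between adjacent sections for dependable 10 µm accuracy.

3. Place each overview roughly using tissue outlines, ventricles and large vessels, checking for mirroring.

4. Pick eight to twelve landmarks in and around each map with cpselect. Small vessel centres work well. Avoid the plaques themselves, because aligning on them biases the comparison you want to make.

5. Fit a similarity transform with fitgeotform2d, or fitgeotrans in older releases. Move to affine only if uneven shrinkage makes it predict withheld points better.

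6. Leave each landmark out in turn and measure its error. Aim for about 5 µm RMS to leave room for camera offset, and flag maps above 10 µm.

7. Bring plaque masks onto the IR grid using imwarp with nearest neighbour interpolation and OutputView set, leaving the spectra untouched.

Try five finished maps in the first two days, so any problems can change how you collect the rest. Where landmarks are sparse, enlarge the visible image to include more vessels. Maps that still miss the target may support whole-plaque averages, but not rim analysis.

Fiducials, such as scribed marks beside the tissue, help with relocating the remaining fields, though they won't follow tissue movement during staining. Automatic refinement with imregtform in multimodal mode is worth trying from your landmark fit, provided it reduces error at independent check points.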